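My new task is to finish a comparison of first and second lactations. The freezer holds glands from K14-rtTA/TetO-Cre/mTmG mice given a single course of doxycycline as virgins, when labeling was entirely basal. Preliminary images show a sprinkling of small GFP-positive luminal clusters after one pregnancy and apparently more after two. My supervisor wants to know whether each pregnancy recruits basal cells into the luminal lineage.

The obvious first move is to plot cluster counts against parity, with virgins as zero, and call the rise recruitment. But I could get that rise without a single basal cell changing fate. This driver can leak in luminal cells during pregnancy, and a second pregnancy may give it another opportunity. That has to be my leading explanation, however clean the virgins were.

So I need a separate baseline for each parity. I will request triple-transgenic females kept off doxycycline for life, and collect them at first or second lactation on the same day as our frozen samples. The leak is too poorly characterized for me to guess either value.

Each mouse will contribute a clone density, a set of clone sizes, and a labeled luminal fraction. Within each parity, I will deduct the never-induced average from the induced average. Only what remains can be tied to the pulse, and I would check it by asking whether near-complete luminal labeling becomes diluted. Meanwhile, I will tell my supervisor that the clusters do not establish recruitment.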